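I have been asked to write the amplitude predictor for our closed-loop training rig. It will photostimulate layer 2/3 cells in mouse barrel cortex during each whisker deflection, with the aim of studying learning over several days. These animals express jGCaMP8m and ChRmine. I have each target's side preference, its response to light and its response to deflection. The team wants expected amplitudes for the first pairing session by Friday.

I need two rules, because the net suppression from touch depends on tuning. For well-driven, contralateral-preferring targets, I will simply add the light and whisker responses, since an inhibition penalty would underpredict them. For untuned and ipsilateral-preferring targets, addition would overshoot, so I will subtract a shortfall. About 0.1 ΔF/F is only a placeholder, resting on thin evidence with another indicator and opsin. I will interleave light, whisker, paired and blank trials, calculate the sum minus the paired response for each class, and check that it is near zero for driven cells.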